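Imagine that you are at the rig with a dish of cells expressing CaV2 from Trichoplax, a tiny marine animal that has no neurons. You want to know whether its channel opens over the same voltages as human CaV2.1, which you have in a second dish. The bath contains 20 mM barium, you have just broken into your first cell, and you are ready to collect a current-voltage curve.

Ordinarily, you would climb through the voltages and trust a rest between sweeps to restore the channels. But Trichoplax CaV2's barium current fades with every pulse, even after sixty seconds at -100 mV, so your later points come out too small and distort the curve. Instead, take the membrane to -200 mV for fifty milliseconds, then directly to the test voltage, on every sweep. That stops the fading, though we don't know why. Treat the human channel identically, and repeat one fixed step to confirm that the amplitude holds.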